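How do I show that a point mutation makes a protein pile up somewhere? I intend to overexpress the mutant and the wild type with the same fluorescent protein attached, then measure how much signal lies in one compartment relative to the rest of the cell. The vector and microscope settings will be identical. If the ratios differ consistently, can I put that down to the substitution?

Matching the tags is standard, but it misses tag effects that appear only in the mutant. These occur with an overproduced ciliary kinase; test whether they affect your protein. Repeating the same fusion cannot tell you.

Rebuild both constructs with an unrelated monomeric fluorophore, leaving everything else alone, and verify that the wild type still works. Image the four together at comparable expression. Conflicting patterns leave the faithful tag unknown, so try immunostaining the untagged mutant, including antigen-negative cells. Credit the substitution only with differences seen under both fluorophores.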